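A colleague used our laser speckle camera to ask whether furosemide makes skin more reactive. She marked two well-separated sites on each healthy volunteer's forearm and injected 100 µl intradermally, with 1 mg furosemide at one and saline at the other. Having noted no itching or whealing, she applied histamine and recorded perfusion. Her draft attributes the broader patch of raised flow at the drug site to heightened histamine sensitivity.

The conclusion needs a recording of what the injections do without histamine. Speckle imaging, like laser Doppler, detects vasodilation that produces neither sensation nor swelling. On Doppler images, this volume of saline typically flares over some 3 cm², and 1 mg furosemide approximately doubles the area. A contribution of that size could explain her broader patch. The figures are tentative, labs do not all agree, and she should establish them on her own camera.

I recommend adding a furosemide-only site and a saline-only site for every participant. She should record all four sites before injection and at identical times afterwards, defining flare as the connected area more than two standard deviations above each site's baseline mean. The quantity to report is the furosemide–saline gap with histamine minus the same gap without it, with a warning that overlapping areas may combine nonlinearly.

Any flare from the drug alone also leaves the mechanism open. Injectable furosemide is alkaline, so a pH-matched vehicle would help separate the formulation from the drug.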